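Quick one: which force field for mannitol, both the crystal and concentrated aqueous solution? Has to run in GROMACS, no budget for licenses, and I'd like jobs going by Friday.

Use the CHARMM36 carbohydrate force field with CHARMM-modified TIP3P water. It is free, has a GROMACS port on the MacKerell lab website, and includes parameters developed for acyclic sugar alcohols and tested against crystal and solution data.

This should get you running by Friday:

- Build the topology from the existing alditol parameters, using the port or CHARMM-GUI (free for academics), rather than generating it with CGenFF. Check the stereocenters, since sorbitol differs at only one.
- Use PME, 1.2 nm cutoffs, van der Waals force switching from 1.0 nm and no dispersion correction. Constrain bonds to hydrogen and take 2 fs steps.
- Start the crystal from the stable beta polymorph, available through the CCDC's free Access Structures service. Identify it by its cell, because polymorph names vary between papers, and inspect the hydroxyl hydrogens, since misplaced ones can wreck the lattice.
- Replicate to at least 3 nm each way, warm with heavy atoms restrained, then run 20 ns unrestrained with anisotropic pressure coupling. Aim for cell lengths within about 3% and a density near 1.49 g/cm³.
- For the solution, about 70 molecules in a 5 nm box gives roughly 0.9 M. Equilibrate for 10 ns, run 100 ns with isotropic coupling, and check the density against experiment. Mannitol saturates at only about 1 M at room temperature.

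The main risk is excessive solute association at high concentration, so compare with osmotic data if clustering matters. TIP3P also makes diffusion too fast and viscosity too low.

If the crystal won't hold, or you need to add drug molecules with an Amber workflow, try GAFF2 with AM1-BCC charges through AmberTools and ACPYPE. Both tools are free and setup takes an afternoon, but the same checks apply.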